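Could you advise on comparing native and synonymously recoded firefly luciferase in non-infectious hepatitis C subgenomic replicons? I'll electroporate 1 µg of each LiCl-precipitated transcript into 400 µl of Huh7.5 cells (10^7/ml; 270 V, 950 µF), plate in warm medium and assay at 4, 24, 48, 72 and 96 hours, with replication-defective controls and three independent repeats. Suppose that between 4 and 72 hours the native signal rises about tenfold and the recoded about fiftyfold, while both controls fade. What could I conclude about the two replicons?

Let's follow the RNA into a cell. The pulse opens the membrane briefly, some transcript enters, and most of what stays outside is degraded. The cell reseals, recovers in warm medium and attaches over the next few hours. Meanwhile the incoming RNA is being translated, but has had little time to build replication compartments. At 4 hours we are therefore mainly reading delivered, translatable RNA.

Could one cuvette simply have received more? Certainly, and a twofold difference would be unsurprising. But that raises both the 4-hour and the 72-hour readings, so it largely cancels in our fold increase, as does any constant advantage in light per RNA. To produce a fivefold gap, delivery would have to push one replicon into a very different regime, such as an early plateau, in all three repeats. With equal inputs and identical pulses that is unlikely, and the raw 4-hour values and intermediate points would reveal it.

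Now we move forward a few days. Input RNA decays, and firefly luciferase turns over within hours, which is why the defective controls fade. A rising signal needs newly made RNA. The cells are also dividing, and if they become crowded, replication will slacken. That could flatten the curves, particularly by 96 hours, but similarly plated cultures share the effect, and it would more probably compress the gap than create it.

We can conclude that both replicons replicate and that the recoded one achieves about fivefold greater net amplification of reporter signal between 4 and 72 hours, most plausibly because it accumulates more RNA. That does not mean its polymerase runs five times faster, since better RNA survival, escape from cellular restriction or establishment in more cells could each contribute. Comparing the two controls' decay and measuring replicon RNA by RT-qPCR would help us identify the reason.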